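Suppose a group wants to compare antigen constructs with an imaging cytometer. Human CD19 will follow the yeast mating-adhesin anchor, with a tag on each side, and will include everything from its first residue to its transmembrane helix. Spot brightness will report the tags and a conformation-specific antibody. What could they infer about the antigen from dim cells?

Compare constructs with and without the native signal peptide and the hydrophobic membrane-proximal stretch before interpreting brightness. Tag signal scales with surface copies, while antibody signal scales with copies multiplied by the fraction correctly folded. Retaining both segments strongly reduces the tags and nearly eliminates antibody binding, most likely lowering that fraction as well. A camera sees the same loss as a flow cytometer. Dimness therefore cannot be assigned wholly to CD19's fold, although its limited stability keeps binding weak after trimming. Carry forward the best version, which for CD19 lacks both segments.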